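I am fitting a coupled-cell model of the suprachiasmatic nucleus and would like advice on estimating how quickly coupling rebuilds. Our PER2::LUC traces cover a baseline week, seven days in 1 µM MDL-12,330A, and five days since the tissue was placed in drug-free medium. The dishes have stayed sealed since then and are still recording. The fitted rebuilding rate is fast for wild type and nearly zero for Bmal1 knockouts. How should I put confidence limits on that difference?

Your dishes have had only one medium change since treatment. After prolonged MDL-12,330A, knockouts typically stay arrhythmic until a second, while wild types restart immediately. Your near-zero rate may therefore reflect the washout schedule.

Before calculating limits, move both genotypes into fresh drug-free medium, record for at least another week, and refit with both changes entered as separate events. Evidence for this pattern is sparse, so check each trace for repeated peaks. Do not attribute the delay to slow coupling repair, since leftover drug or a need for fresh medium could also explain it.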